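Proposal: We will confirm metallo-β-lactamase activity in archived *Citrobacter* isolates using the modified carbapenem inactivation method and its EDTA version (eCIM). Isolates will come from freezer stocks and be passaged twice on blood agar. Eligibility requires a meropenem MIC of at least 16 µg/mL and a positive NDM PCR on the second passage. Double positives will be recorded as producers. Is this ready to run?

Review: Plasmid loss in storage is the obvious concern, but eligibility is decided after revival.

I also considered that enzyme class is being inferred from a crowd of living cells. Crowding magnifies feeble activity, and an inhibitor that harms cells can appear to block their enzyme. That may explain why susceptible *C. sedlakii* with only the serine enzyme SED-1 can turn both tests positive.

For this to mislead you, however, an isolate would have to lack a metallo-β-lactamase. Yours must carry an NDM gene and resist meropenem at the ordinary inoculum, so a positive eCIM would agree with both genotype and resistance. Run it as written, and read a zone increase of at least 5 mm in the usual way.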